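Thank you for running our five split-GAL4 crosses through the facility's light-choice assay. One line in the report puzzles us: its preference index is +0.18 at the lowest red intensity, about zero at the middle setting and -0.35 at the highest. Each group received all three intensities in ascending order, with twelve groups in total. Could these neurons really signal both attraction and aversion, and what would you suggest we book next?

They could, since stronger activation can recruit different downstream circuits or additional cells in the line, but aversion alone may explain your numbers. Empty split-GAL4 controls can be attracted to red light, so +0.18 may be baseline and zero may already be avoidance. That offset needs measuring with your stocks at each intensity.

Intensity is also confounded with order in this run. The brightest light always came last, so the reversal could reflect prior stimulation or accumulated heat. Bright red light can also affect flies directly, so check whether the other four crosses shifted negative at that setting.

I'd book the same three intensities with fresh flies for each, about twelve groups per setting, interleaved across at least two days. Include an empty split-GAL4 (empty conventional GAL4 can have a different baseline) crossed to the same effector and fed retinal identically, and balance which side is lit. If flies are limited, drop the middle setting.

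At each intensity, subtract the control's mean index from your line's and check the confidence interval of that difference across groups. Matching controls in dim light and falling below them in bright light supports only aversion. If naive flies score reliably above controls in dim light and below them in bright light, there is a real reversal that depends on intensity. If the decline disappears, stimulation history is the likely explanation, and ascending versus descending runs would test that. Similar avoidance in controls points to light or heat.

If both effects hold, image the expression in brain and nerve cord and test a second split line before assigning both to the same neurons.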